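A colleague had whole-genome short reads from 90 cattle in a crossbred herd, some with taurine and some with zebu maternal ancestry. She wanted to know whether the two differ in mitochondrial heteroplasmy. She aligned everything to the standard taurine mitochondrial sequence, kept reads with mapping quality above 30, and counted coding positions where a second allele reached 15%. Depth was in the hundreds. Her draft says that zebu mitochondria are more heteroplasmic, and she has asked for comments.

The draft risks presenting an alignment artifact as zebu biology. The lineage farther from the reference is expected to show more mixed sites, sometimes many more, and her depth and filters do not prevent this. One untested explanation is that divergent true reads are lost, giving nuclear copies of mitochondrial DNA a larger share.

She should use the existing alignments only to assign each animal a lineage from a coding-region tree, discarding nobody for high counts yet. She should then choose a complete, clean sequence near the root of each lineage and map every animal to both separately, with identical settings. Within each lineage, a paired rank test will show whether mixed and missing counts depend on the reference. If each group looks worse on the other's sequence, she has evidence of reference bias.

The essential revision is to compare zebu mapped to zebu with taurine mapped to taurine, reporting results before and after any outlier exclusion. If the gap closes, it was probably artificial, although that would not prove that true heteroplasmy is equal.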